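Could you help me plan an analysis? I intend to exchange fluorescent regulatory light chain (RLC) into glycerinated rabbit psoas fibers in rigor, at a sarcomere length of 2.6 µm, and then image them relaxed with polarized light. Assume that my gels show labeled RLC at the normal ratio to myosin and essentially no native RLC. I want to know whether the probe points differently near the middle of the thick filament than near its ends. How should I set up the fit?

Most people would first give every RLC-bearing zone the same label density, blur that model to match the microscope, and fit an orientation to each zone. For your fibers, that is the right choice.

It can mislead after partial exchange in rigor. With roughly 30% replacement in psoas, RLC is brightest in the P-zone, near the thick filament's center, while troponin C is brighter in the I-band than in the A-band. Results differ between labs, so partly exchanged preparations need their own check. Your gels, however, show essentially complete replacement, which leaves no room for a substantially underlabeled zone.

1. Record sarcomere length during exchange and imaging, so that you can position the filaments in your model.
2. Measure your point spread function (PSF), for example with subresolution beads.
3. Collect all four pairings of excitation and emission polarized parallel and perpendicular to the fiber. From them, obtain total intensity and P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the angle between probe and filament. This measure of orientation is independent of overall brightness.
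4. Make label density ρ constant wherever there are myosin heads, leaving the bare zone empty. Add nonspecific binding, starting at an adjustable 10%.
5. Blur that density with your PSF and overlay it on total intensity as a routine check. With a PSF about 500 nm wide, expect dim filament tips and two P-zones that merge across the bare zone. Both follow from the optics.
6. Fit the zonal orientations using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution.

Separate zonal densities would add parameters that your preparation does not need. Keep the density uniform, and compare the fitted P2 near the center with that near the ends.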